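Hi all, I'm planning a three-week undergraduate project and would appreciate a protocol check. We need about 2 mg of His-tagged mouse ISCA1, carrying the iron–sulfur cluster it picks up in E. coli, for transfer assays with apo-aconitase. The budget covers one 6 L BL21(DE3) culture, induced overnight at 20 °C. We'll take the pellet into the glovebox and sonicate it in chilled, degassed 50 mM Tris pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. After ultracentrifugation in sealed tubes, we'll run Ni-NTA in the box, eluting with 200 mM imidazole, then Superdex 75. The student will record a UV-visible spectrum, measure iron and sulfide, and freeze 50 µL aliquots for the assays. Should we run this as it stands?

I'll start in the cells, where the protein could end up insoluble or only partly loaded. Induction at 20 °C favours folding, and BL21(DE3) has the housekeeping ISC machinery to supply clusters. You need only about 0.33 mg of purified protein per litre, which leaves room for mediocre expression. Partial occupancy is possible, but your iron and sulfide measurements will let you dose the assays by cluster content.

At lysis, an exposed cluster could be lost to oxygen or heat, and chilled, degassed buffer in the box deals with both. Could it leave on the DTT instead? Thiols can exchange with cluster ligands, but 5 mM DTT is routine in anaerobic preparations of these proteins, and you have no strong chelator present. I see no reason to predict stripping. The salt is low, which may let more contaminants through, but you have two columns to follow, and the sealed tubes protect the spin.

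What would you have left if the protein came out of solution after that? All six litres would be in one lysate, with no money for another culture. That argues for trying a portion first, though it gives no hint of which condition might fail.

The condition to vary is the atmosphere, and it took an experiment to show this. His-tagged mouse ISCA1 can precipitate when purified without oxygen, whereas purification in air can leave it soluble with nearly one [2Fe-2S] cluster per dimer. Nobody has established why, and experience is limited and mixed, so your construct needs its own test.

I would not run it as it stands. Freeze the pellet in portions, and purify half a litre's worth in the box and another half litre's worth in air, both cold and with identical buffers. Compare their spectra, soluble protein, iron and sulfide. If the spectra match, use whichever route recovers more loaded protein for the remaining five litres, which I expect to be air. If both are soluble but the spectra differ, stay in the box, since oxygen may have altered the cluster. If only air works, use it and have the cluster type checked independently, for example by Mössbauer spectroscopy. The aconitase transfers remain anaerobic whichever route you take.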